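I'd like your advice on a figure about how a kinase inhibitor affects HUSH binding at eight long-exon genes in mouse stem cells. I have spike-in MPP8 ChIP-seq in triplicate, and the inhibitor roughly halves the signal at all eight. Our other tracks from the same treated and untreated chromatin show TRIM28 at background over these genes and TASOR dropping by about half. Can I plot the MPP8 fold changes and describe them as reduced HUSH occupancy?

Yes, plot MPP8 and describe the result as reduced HUSH occupancy at these genes. MPP8 becomes misleading where it also binds independently of HUSH, notably at TRIM28-bound LTRs, where it can increase while TASOR disappears. Your genes lack TRIM28 in both conditions and TASOR falls in step, so MPP8 is a reasonable proxy.

Sum the spike-in-normalized signal over each peak, calculate log2(inhibitor/untreated), and show the replicates with a confidence interval for each gene. Mention the TASOR agreement in the legend. You need no further experiments for this figure.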